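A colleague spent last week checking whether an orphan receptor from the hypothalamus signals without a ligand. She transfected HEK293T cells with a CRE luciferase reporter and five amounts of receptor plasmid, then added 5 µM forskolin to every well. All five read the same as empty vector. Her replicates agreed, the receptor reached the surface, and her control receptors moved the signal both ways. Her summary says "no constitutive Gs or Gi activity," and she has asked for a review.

Repeat the titration at 0, 5 and 50 µM forskolin, dividing each reading by identically treated empty vector. A receptor driving both Gs and Gi can cancel its own signal at every plasmid dose, even when controls work. Low cyclase stimulation favors seeing Gs, and high stimulation favors Gi, so look for a reversal.

Then disable each pathway. A rise above vector with pertussis toxin points to hidden Gs activity, while suppression in Gαs/olf knockout cells that still respond to forskolin supports Gi. Meanwhile, the summary should say "no net change at 5 µM forskolin."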